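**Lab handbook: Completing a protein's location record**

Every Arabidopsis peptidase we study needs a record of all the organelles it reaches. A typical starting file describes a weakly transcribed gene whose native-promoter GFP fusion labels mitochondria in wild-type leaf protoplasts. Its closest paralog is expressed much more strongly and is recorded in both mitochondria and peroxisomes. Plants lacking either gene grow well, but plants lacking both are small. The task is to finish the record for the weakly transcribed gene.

Do not close the record on wild-type images. A scarce protein can be invisible in one of its compartments while an abundant, redundant paralog is present, even at higher detector sensitivity. Step 2 matters most.

1. **Verify a single knockout of the paralog.** Healthy plants are preferable because the poor condition of a double mutant complicates interpretation.
2. **Transfect the native-promoter fusion into knockout and wild-type protoplasts side by side.** This tests for an unseen pool without changing the promoter.
3. **Give another wild-type sample the fusion under UBIQUITIN10.** Strong expression tests whether abundance limits detection.
4. **Run controls.** Mark peroxisomes in every sample. The tagged paralog shows that you can detect a protein there, and marker-only cells of each genotype set the background thresholds.
5. **Image about 24 hours later, with identical settings for both genotypes.** Expose for the faint compartment, since settings suited to the bright one can miss it.
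6. **Score single optical sections.** Projections can superimpose separate organelles. Record the fraction of positive cells per preparation to show consistency.
7. **Weigh the two tests together.** Peroxisomal signal in both the knockout and the overexpressing cells supports targeting. Signal with overexpression alone might be mistargeting.
8. **Measure your gene's transcript in the knockout.** Compensatory induction would change how you explain a new signal.
9. **Seek independent support.** Use wild-type organelle proteomics or compartment-specific complementation. Stable native-promoter lines can be too faint to rule out a location.
10. **Restore the paralog or try a second knockout allele if you can.** This procedure rests on limited, qualitative evidence, and these checks tie the change to loss of the paralog.
11. **Write the genotype and promoter beside every location.** Detection in a mutant does not establish the size of the wild-type pool. Leave out claims of import competition, because the mechanism is unknown.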